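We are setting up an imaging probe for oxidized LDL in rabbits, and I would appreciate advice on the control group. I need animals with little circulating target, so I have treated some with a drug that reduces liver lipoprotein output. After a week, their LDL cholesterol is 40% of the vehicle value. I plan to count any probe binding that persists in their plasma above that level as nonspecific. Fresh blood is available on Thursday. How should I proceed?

Use Thursday's blood to find out how much target those rabbits actually carry. Animals continue oxidizing their remaining LDL, and relative target concentration is approximately relative LDL multiplied by relative oxidation per unit. If oxidation doubled, you would have 0.4 × 2 = 0.8 of the control level and would be calling real binding nonspecific. The evidence for such an offset is slim and comes from briefly treated mice, so rabbits could differ.

1. Draw the blood straight into EDTA with antioxidants.
2. Run equal plasma volumes in immunoassays for apolipoprotein B (apoB) and oxidized phospholipids, using antibody E06 for the latter. Include native and oxidized LDL standards.
3. Accept the control group only if E06 per mL is lower by more than assay noise and the scatter among vehicle rabbits. This is the deciding measurement, so keep E06/apoB separate.
4. Verify it by measuring hydroperoxides in gel-filtered LDL at matched protein and doing the multiplication above.

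If the target persists, you will need to suppress oxidation as well and retest before using these animals as controls.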